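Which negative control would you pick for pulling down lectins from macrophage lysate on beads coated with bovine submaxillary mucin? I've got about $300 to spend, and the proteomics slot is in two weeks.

I'd use the same mucin beads treated with sialidase, assuming you're after Siglecs or other sialic acid binders. Split one batch and treat half with Arthrobacter ureafaciens sialidase, about 50 mU/mL at pH 5.5, overnight at 37 °C. A small vial should fit your budget.

This mucin is heavily O-acetylated, which hinders digestion, so pretreat it before coupling with 0.1 M NaOH for 30 minutes on ice, then neutralise. Both arms will lose any O-acetyl-dependent binders. Confirm desialylation by loss of SNA binding, then run triplicates.

Desialylation exposes GalNAc and galactose, so expect more MGL on the control. If you want all lectins, use quenched blank beads instead, plus mucin beads with 100 mM GalNAc and lactose as competitors. Periodate is cheap but won't give you a sugar-free control, because some inner residues survive and MGL binding may persist or even rise.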